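Read hastily, a blood analyser's report can suggest that neutrophils disappeared during isolation and monocytes multiplied. In fact, handling makes neutrophils release myeloperoxidase, the enzyme by which the instrument knows them, and the weakly stained ones are misfiled.

Brain microglia can be overlooked too. After developing without the actin regulator Arp2/3, some lose much of the surface marker CD11b, for unexplained reasons, and may fall outside the usual selection. In both examples, a disturbed cell outlasts its identifying mark.

**Exercise**

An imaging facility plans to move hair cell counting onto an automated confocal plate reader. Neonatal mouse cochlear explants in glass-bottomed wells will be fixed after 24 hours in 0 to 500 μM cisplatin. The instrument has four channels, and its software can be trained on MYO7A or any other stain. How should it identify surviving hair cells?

**Solution**

Software trained on MYO7A would act like the analyser or the CD11b selection, rejecting dim cells and exaggerating death. At 500 μM, intact hair cells have barely detectable MYO7A, probably because protein synthesis is inhibited, and they stain almost normally again after 24 hours without drug.

Train the software to find a phalloidin-labelled bundle or cuticular plate above an intact nucleus. Use the other two channels to record MYO7A intensity and to flag dying cells by cleaved caspase-3. Since automated recognition needs validating, compare it with manual structural counts at each dose, and make sure that no step discards an object for weak MYO7A.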